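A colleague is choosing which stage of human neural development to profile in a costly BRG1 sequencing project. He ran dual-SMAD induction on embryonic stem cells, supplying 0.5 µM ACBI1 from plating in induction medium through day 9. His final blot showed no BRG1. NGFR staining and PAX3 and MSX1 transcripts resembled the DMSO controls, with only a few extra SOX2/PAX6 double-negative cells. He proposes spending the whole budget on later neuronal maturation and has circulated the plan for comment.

Dropping early induction now could exclude the very stage at which BRG1 controls fate. His blot shows that the protein was absent at harvest, but the cells had their full supply when induction began. Starting then can leave crest and dorsal markers at baseline, whereas starting a day earlier can raise them. Whether this reflects residual protein or slowly changing chromatin is unresolved.

He should repeat the culture before ordering libraries.

1. Apply 0.5 µM ACBI1 or matched DMSO in pluripotency medium on day −1. This is the essential correction.
2. On day 0, verify in spare wells that BRG1 is depleted and OCT4 and NANOG remain.
3. Seed 200,000 single cells/cm² on Matrigel in induction medium with compound and 10 µM Y-27632. Supply fresh compound in daily feeds through day 9, and judge the early role from this group.
4. Include groups first dosed on days 0, 1, 2 and 3, each continuing to the end.
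5. Include separate groups dosed from day −1 and washed on days 0, 1, 2 and 3. Check that BRG1 returns, which should take no more than a day.
6. On days 6 and 9, run flow cytometry for SOX2, PAX6 and NGFR, plus qPCR for PAX3 and MSX1. Count crest as NGFR-positive cells lacking both SOX2 and PAX6. Expect a minority, around a tenth, which PAX6 alone could hide.

He should then place sequencing samples within the shortest window that reproduces continuous treatment. For crest, that will probably run from day −1 to day 2 or 3, while dorsal transcripts need less. Pretreatment alone should not yield crest.

These timings rest on a single line and protocol, and leads under 24 hours are untested, so his own series should decide. Since ACBI1 also degrades SMARCA2 and PBRM1, he should seek a similar phenotype with SMARCA4 knockdown started 72 hours before induction.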